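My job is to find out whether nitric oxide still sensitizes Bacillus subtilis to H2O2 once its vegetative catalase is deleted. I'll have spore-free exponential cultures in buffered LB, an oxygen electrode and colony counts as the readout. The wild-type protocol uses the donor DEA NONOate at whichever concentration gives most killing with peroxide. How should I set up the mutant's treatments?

Resistant spores are the obvious fear with Bacillus, but these cultures have none. What bothers me is that my only guide to dosing depends on the enzyme being removed. If an agent both harms and shelters cells, a dose that pays off through one target may, without it, shelter as much as it harms.

In E. coli, a little nitric oxide stops respiration and promotes iron-driven peroxide damage. Much more is needed to inhibit catalase, and that much also protects, perhaps by tying up iron. For Bacillus I can only suspect the same balance. If it holds, the wild-type dose could hide a second pathway, and I'd wrongly call catalase the sole target.

So I'll titrate both agents afresh, taking the donor downward. I'll find an H2O2 level that just halts the mutant's growth, and the lowest donor dose that stops its oxygen consumption. The E. coli starting pair, 0.06 mM donor with 0.5 mM H2O2, is only a landmark. I'll test from my own threshold to fivefold higher, plus zero and the wild-type dose, against no peroxide and levels bracketing the bacteriostatic one. If masking occurs, extra killing should appear at low donor and fade as the dose rises.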